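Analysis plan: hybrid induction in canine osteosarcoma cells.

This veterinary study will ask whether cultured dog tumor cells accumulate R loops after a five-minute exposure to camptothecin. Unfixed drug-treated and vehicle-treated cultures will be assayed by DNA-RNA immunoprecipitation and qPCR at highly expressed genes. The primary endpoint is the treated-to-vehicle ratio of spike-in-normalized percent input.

The endpoint will be calculated only from cultures rinsed with PBS and rested for 15 minutes in drug-free medium at 37°C before SDS/proteinase K lysis. This pause lets trapped topoisomerase I rejoin DNA. Direct lysis would leave permanent nicks that likely release neighboring hybrids, chiefly in the treated arm, biasing the ratio downward.

Because the timing derives from limited work in human lines, a pilot will check that rested cultures show greater induction than directly lysed ones. Both arms will share one recovery interval, reported with the exposure time.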